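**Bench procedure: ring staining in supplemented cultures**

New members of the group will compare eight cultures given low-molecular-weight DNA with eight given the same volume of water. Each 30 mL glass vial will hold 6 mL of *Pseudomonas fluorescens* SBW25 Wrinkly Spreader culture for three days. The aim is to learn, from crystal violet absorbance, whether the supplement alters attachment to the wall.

An absorbance reading counts only the dye that has left the glass. In these biofilms, DNA raises the amount left after ethanol, roughly twofold, while the ethanol readings stay similar.

1. Wash three times with water to remove loose cells.
2. Stain with 0.05% w/v crystal violet for 2 minutes, then wash three more times to clear unbound dye.
3. Shake gently with 5 mL ethanol for 1 hour and read at 570 nm. This gives the first fraction.
4. Drain and **keep all sixteen vials**. A purple ring warns of residue, but clear-looking glass does not prove full recovery.
5. Give every vial, controls included, 5 mL of 10% v/v acetic acid for 1 hour and read at 570 nm. This step exposes the difference that ethanol misses.
6. Count attached cells independently before equating extra dye with extra cells, because the residue could reflect either a denser ring or trapped DNA that binds the stain.
7. Since absorbance depends on the solvent, report two comparisons of DNA against water, one for ethanol and one for acid.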